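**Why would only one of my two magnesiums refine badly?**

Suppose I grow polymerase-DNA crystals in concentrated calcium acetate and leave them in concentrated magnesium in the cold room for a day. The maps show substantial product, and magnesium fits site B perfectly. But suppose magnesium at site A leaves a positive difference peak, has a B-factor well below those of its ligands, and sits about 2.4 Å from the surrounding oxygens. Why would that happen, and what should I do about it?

That pattern points to calcium at site A. Calcium scatters X-rays more strongly than magnesium and makes longer contacts with oxygen. A magnesium placed there has too few electrons, so refinement lowers its B-factor and can still leave positive density.

Calcium from the growth solution can remain the majority ion at A after such a soak, even with B fully magnesium and substantial product present. Why it stays is unsettled. It might leave slowly, or the site might exchange freely and preferentially rebind residual calcium. The evidence is confined to occupancy refinement in one crystal form of human polymerase lambda, so test the assignment in your own crystal.

1. Set aside B and the product. One site cannot identify the ion in another, and product made during the soak cannot identify the metal present at freezing.
2. From the same starting coordinates, refine A as magnesium, as sodium and as a calcium/magnesium mixture. Keep the distance restraints loose so that they do not dictate the answer.
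3. Compare residual density, B-factors and distances. Magnesium should give about 2.1 Å with no excess density. Sodium can explain 2.4 Å, but it scatters almost like magnesium and would not explain a real excess.
4. If your positive peak is marginal, use an anomalous difference map to separate sodium from partial calcium. Sulfur or phosphorus peaks tell you whether the map is sensitive enough. If they are missing, you may need a longer wavelength.

If your project requires pure magnesium there, start by trying repeated washes or growth without calcium. Neither is guaranteed, and even calcium-free growth can leave sodium or a vacancy, so check the new crystals too.

With both long contacts and convincing excess density, include calcium and refine its occupancy, without claiming that it catalyzed the reaction.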